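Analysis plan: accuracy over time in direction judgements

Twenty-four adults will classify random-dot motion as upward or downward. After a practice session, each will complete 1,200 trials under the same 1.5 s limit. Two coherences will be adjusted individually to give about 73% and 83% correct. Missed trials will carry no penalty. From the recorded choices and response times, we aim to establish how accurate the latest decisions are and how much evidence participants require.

We will not assume that the limit simply truncates responses. In such tasks, estimated accuracy can fall to about chance at the deadline at both difficulties while misses remain rare, and truncation then overpredicts late accuracy. Without penalties, either a falling evidence requirement or timed guessing could be responsible. Because results differ between labs, we will test for the pattern.

1. We will count omissions and plot accuracy against response time t, with confidence intervals, by participant and coherence.

2. We will fit each participant's single-trial accuracy with logit(p) = a + b × min(t, k) + c × max(t − k, 0), constraining b ≥ 0 and searching the breakpoint k in 10 ms steps up to 1 s. This assumes gradual change. The value at 1.5 s is partly extrapolated from sparse responses, so we will report it alongside the late slope c and the omission rate.

3. We will run the same regression on simulated fixed-bound data with matching trial counts and cutoff. If it falsely reaches chance there, our endpoint will not count as evidence of chance performance.

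4. We will fit a fixed-bound model and one that adds the same rising urgency signal to both accumulators, with its offset, shape and scale free. Both will allow drift variability. Urgency fits better when misses are heavily penalized, but that advantage is not established for our design. It also costs parameters and cannot be distinguished from collapsing bounds by fit.

5. Most importantly, we will compare each model's predicted omissions and late accuracy with the data, as well as comparing the Bayesian information criterion (BIC).

We will retain fixed bounds if they match both features with comparable BIC. If omissions are fewer or the fall is steeper than predicted, we will compare urgency with timed guessing and add deadline-free blocks. If late trials are too scarce to tell, we will claim no endpoint and report only conclusions that hold under both fixed bounds and urgency.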